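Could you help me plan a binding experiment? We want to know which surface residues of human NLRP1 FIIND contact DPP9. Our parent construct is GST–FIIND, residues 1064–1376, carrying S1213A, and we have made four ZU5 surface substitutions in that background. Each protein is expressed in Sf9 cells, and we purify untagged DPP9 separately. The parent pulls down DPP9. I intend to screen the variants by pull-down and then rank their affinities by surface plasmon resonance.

Your plan is suitable. Pull-downs with these proteins mislead when they are taken as proof of the ternary complex. That assembly needs an extra, free UPA, and autocleaved FIIND stays too tightly associated to supply enough, so UPA has to be expressed separately, usually as a SUMO fusion. Your constructs carry S1213A, which prevents autocleavage. You are measuring how intact FIIND docks onto DPP9, and that binary interaction needs no released UPA. Proceed with the two proteins.

1. Purify the parent and variants identically. Use gel filtration to discard aggregates, and compare melting curves so that misfolding is not mistaken for a lost contact.
2. Load equal amounts of each bait onto glutathione beads, including GST alone as a control. Add the same concentration of DPP9 to each.
3. Keep washes short and identical, because the partners exchange quickly. Run inputs and eluates on a gel, and normalize recovered DPP9 to bait.
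4. For surface plasmon resonance, prepare monomeric FIIND without GST, since GST dimerization can inflate apparent affinity. Immobilize DPP9 and keep a reference surface.
5. Inject FIIND from about 0.1 to 40 µM, with buffer blanks. This brackets the expected Kd of roughly 2–4 µM.
6. Subtract the reference and blanks, then fit the plateaus to R = Rmax × F/(Kd + F), where F is the injected FIIND concentration. The kinetics may be too fast to fit reliably.
7. Repeat with independent preparations and report each Kd relative to the parent. Give a lower bound for any variant that does not approach saturation.

Laboratories have had mixed results with this system, so titrate your parent first and adjust the range if needed. A folded variant that binds more weakly in both assays identifies a likely contact residue.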